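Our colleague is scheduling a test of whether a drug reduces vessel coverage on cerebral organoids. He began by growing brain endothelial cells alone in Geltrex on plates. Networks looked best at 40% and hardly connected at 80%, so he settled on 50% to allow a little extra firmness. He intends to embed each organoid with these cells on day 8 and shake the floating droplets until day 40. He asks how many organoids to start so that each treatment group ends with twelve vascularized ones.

Change the gel before calculating numbers, because his yield depends on it. Even 60% droplets break easily during collection and shaking, so 50% invites heavy losses. He should start at 80%. His plates undervalue that concentration because the droplet is only a temporary carrier: as it degrades, endothelial cells reach the organoid and form networks there. Breakage rates are not established, so he should take a small batch through real transfers and shaking, find the fraction ending with CD31-positive networks, and divide twelve by that fraction to get the minimum per group.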